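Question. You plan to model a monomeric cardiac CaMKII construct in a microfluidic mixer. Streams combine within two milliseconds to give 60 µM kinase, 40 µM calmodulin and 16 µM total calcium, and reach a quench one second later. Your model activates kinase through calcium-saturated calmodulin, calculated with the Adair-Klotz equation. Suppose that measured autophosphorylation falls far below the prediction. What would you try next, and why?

Model answer. Rapid mixing does not guarantee rapid binding, yet the model places a multisite carrier at equilibrium from the outset. When ligand is in short supply and observation is brief, this can count as complete many molecules that are only partway there.

Calmodulin is the carrier, with ten sites for every calcium ion. The prediction may therefore be at fault, and blaming the chip or enzyme could waste good material.

In well-mixed monomer simulations, calculating saturated calmodulin at equilibrium can raise early autophosphorylation 100-fold or more above lobe-resolved kinetics, probably because one lobe is usually unfilled when the other is full. This dwarfs the severalfold reduction from forbidding partly loaded forms to bind. Whether it explains a real shortfall with this construct needs testing.

I would rebuild the model with rate equations for zero, one or two ions on each lobe, allowing all nine states to bind kinase. I would conserve calcium, check that saturated species never sum to more than 4 µM, and compare outputs at one second without refitting. If loading is responsible, the new prediction should drop substantially toward the measurement.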